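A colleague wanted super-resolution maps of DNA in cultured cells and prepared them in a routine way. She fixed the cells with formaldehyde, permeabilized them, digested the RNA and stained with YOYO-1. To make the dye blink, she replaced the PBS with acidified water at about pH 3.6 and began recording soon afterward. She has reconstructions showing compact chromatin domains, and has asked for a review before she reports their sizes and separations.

Repeat the imaging, letting the pH fall over hours on the sample. Sudden acidification can shrink fixed nuclei by roughly 40% in volume within ten minutes, although low salt would lead one to expect swelling. It also raises background, speeds bleaching and yields fewer localizations. The mechanism of shrinkage is unsettled, but a slow approach distorts much less.

Prepare fixed, permeabilized, RNase-treated cells again, give them 45–60 minutes in about 12 nM YOYO-1, and wash. Seal them in PBS freshly supplemented with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, which generates gluconic acid while consuming oxygen. Freshness is essential, since old mixture delivers the same acid shock. Do not substitute pyranose oxidase, which does not acidify.

Monitor a second preparation, expecting a pH under 4 at around three hours and close to 3.7 at five. Acquire when about a fifth of the original fluorescence remains and separate flashes appear at 1–2 kW/cm² near 490 nm.

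To test preservation, give cells a roughly 12-minute EdU pulse and couple a spectrally distinct dye after fixation. Collect 3D confocal stacks of the same nuclei before and after acidification, comparing volume, nearest-neighbor centroid distances and focus number. Around a tenth of the foci may go undetected afterward, so slightly longer distances need not mean swelling. This test cannot vouch for the finest structure.

If the original data must be used without paired measurements, take the imaged volume as 0.6 times the PBS volume V. For N localizations, density becomes N/(0.6 × V), about 1.7 times N/V, so say which volume was used. Uniform contraction would shorten lengths by about 16%, but enlarging the image may not restore the domains. The factor is only a starting estimate from one fixed human cell line, and it does not apply to the slowly acidified repeats.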